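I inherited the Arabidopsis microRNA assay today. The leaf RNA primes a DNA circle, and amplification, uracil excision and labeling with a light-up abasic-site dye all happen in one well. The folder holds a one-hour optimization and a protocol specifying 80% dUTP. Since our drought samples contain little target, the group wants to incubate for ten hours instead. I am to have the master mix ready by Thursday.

Changing the incubation reopens the dUTP choice. That 80% was selected inside the first 100 minutes or so, when heavy substitution has the advantage. By ten hours I should expect something under 2% to be brighter. Simply lengthening the old protocol could waste much of the extra time.

I'll therefore hold off on the bulk mix and pencil in 1%. Tomorrow's plate gets 0, 0.5, 1, 2, 10 and 100%, plus the inherited 80%, with identical RNA input and dUTP plus dTTP fixed at 1 mM. I need the reader for the entire ten hours. My score for each well will be its last reading minus that of the 0% well. If 0.5% comes top, I'll add 0.25 and 0.1% before replicating around the best value.

Could I calculate the answer instead? I don't think so. Quenching between neighboring labels is plausible, but so are dye depletion and slower synthesis. Nor is there much evidence on how well 1% transfers between circles. I won't promise the group any particular gain until I have the full traces.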